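A difference that emerges only under challenge will be missed by an undemanding test. Cells depleted of the export protein SEC23A, for example, deliver small amounts of cargo to their surface almost normally, probably because a related protein copes. The defect becomes clear in cells making a lot of cargo, so excluding those cells hides it.

Likewise, two fluorescent calcium sensors built on calmodulin can perform similarly in a simple buffer and very differently in cells. Cells contain magnesium, which raises the background glow of some variants more than others. A magnesium-free comparison never exposes that weakness. Both tests leave out the condition that separates the samples.

**Worked case**

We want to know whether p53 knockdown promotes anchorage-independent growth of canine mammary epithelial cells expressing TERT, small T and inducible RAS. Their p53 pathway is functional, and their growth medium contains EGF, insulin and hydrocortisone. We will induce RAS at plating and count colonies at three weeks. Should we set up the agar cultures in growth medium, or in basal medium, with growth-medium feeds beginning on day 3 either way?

The first option spares the cells any shortage, and a restraint that responds to adversity may then have little to do. Constant supplementation is the counterpart of light cargo or magnesium-free buffer. Controls could grow nearly as well as knockdowns, and we would underrate p53. Unlike cargo or magnesium, however, this challenge is introduced by subtraction.

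The timing comes from the corresponding human cells. There, continuous EGF, insulin and hydrocortisone can permit colonies despite intact p53, probably by easing stress, whereas three days without them lowers that background and exposes the dependence.

Canine cells may differ, so pilot the second option against the first. Wash the cells, include inducer but none of the three supplements in both agar layers and the overlay, and restore them on day 3. Adopt the delay if it leaves few control colonies and plentiful knockdown colonies.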